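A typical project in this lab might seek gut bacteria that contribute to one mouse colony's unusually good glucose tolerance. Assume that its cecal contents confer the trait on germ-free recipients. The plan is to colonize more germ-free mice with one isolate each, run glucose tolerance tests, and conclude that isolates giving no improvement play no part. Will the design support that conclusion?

It will show only whether each isolate acts alone. In mouse malaria, an isolate can fail in germ-free recipients that respond to whole contents, yet restore susceptibility in vancomycin-treated mice from the affected colony. For glucose tolerance, treat such missed hits as a risk and check as follows.

1. Look for an antibiotic that abolishes the trait in the original colony, because restoration can be measured only after a loss.

2. Confirm by fecal qPCR that it depletes the candidates, because a drug can change a trait while sparing them.

3. If both conditions hold, withdraw the drug and give single isolates daily before testing. This tests each among the surviving residents, which it may need.

4. Include untreated and antibiotic-only colony mates. The first set the target, and the second reveal whether the trait returns unaided.

5. Keep any isolate that improves tolerance over the antibiotic-only group, since it can contribute. If no drug qualifies, record germ-free negatives as having no detectable effect alone, and leave them on the candidate list.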